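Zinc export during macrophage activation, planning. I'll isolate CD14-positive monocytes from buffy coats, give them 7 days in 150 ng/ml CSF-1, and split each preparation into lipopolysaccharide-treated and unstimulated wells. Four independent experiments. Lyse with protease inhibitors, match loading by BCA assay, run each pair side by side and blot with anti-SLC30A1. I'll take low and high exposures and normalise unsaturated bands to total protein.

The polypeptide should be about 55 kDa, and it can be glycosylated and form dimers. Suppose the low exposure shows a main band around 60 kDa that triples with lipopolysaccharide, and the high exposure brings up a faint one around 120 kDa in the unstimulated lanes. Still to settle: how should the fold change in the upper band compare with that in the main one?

The comparison depends on what a 120 kDa band represents after denaturation. It is tempting to argue from mass action that tripling the monomer should give nine times the dimer. That requires a weak equilibrium in which most of the protein is unpaired, whereas SLC30A1 functions as a stable homodimer. Your main band is therefore largely dimer that SDS has taken apart, and the upper band would be the small fraction that resisted. With identical handling, that fraction should be similar in both lanes. Aggregation during heating could add some concentration dependence, so use the same gentle, reducing denaturation throughout.

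The upper band could also be an unrelated protein recognised by the antibody, since a long exposure brings up weak binding. However, a lipopolysaccharide-responsive band at 60 kDa fits the glycosylated transporter, and a second at twice that mass fits its dimer. Cross-reactivity would have to supply much of the upper signal to change the prediction: even if half were an unchanging contaminant, you would still see a doubling. Nothing here points to that, although knockdown would be needed to establish the band's identity.

Using two exposures is no obstacle, because exposure cancels when you calculate each band's treated-to-unstimulated ratio within one image. A faint band should have room to triple without saturating, though background subtraction will make its ratio less precise.

I would expect the upper band to rise roughly threefold too, leaving its proportion to the main band about constant. Quantify the 60 kDa pair on the low exposure and the 120 kDa pair on the high one, each against total protein. The upper band should be clearly stronger in the treated lanes. If it proves flat or absent there, check it by knockdown before calling it a dimer.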